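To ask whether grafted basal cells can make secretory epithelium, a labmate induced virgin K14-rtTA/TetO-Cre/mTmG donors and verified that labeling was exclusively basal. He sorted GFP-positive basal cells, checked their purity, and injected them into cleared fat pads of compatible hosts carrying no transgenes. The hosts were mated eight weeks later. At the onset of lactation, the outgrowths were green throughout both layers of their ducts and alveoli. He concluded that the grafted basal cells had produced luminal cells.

The natural first move is to read the green luminal cells as descendants of the green basal cells, and here that is correct.

That reading becomes unsafe when an intact K14-rtTA/TetO-Cre gland goes through pregnancy. Luminal cells with an unrecombined reporter can then switch it on without doxycycline, producing small clones that must be compared with never-induced mice at the same stage. In this experiment, however, the cells were already GFP-positive when they were grafted. Further Cre activity could not change their color, and host cells have no reporter to activate. Pregnancy therefore cannot have created the label, and a never-induced cohort is unnecessary for this claim.

He can proceed with ordinary scoring. He should confirm luminal identity by position and K8 staining, count the grafts containing both lineages, and report the sort purity alongside the result.

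His conclusion stands as a statement about transplantation, which allows basal cells to regenerate both layers. He should keep that scope, since a graft does not show what basal cells do in an undisturbed gland.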